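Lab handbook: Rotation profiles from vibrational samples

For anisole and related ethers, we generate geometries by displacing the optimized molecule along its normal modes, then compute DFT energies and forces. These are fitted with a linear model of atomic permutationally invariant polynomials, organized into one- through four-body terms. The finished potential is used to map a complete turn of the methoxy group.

Normal-mode samples come from small excursions around one minimum, so they leave the rotational barrier unconstrained. There, the energy reference shapes the prediction. Because interactions vanish at separation, mean-centering makes free atoms as stable as the ether and can turn the barrier into a dip.

1. Calculate each element's ground-spin-state atomic energy E0(Z) with the training settings, to obtain a consistent physical zero.
2. Fix the one-body terms to these values. Fit forces together with E_total − Σ N_Z E0(Z), where N_Z counts atoms of element Z. Allow no centering or intercept, since the interactions must build the binding well.
3. Use a many-body inner cutoff and a low-degree repulsive pair basis to control close contacts.
4. Tune a smoothness penalty against validation errors and DFT scans beyond the sampled range, because ordinary errors slightly favor the centered fit.
5. Verify a fresh rotation scan, since direct evidence for this reference choice is limited and barriers may still come out too high.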